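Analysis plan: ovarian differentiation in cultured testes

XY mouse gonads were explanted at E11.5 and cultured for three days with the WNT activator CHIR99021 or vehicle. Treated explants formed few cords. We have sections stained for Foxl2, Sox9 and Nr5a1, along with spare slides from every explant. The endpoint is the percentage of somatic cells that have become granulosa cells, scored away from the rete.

We will restain with Pax8 added, setting its threshold from negative-control background. In sex-reversing gonads, supporting-like cells can expand, gain Foxl2 and apparently extend beyond the rete, inflating Foxl2-positive, Sox9-negative counts. Those richest in Foxl2 have the least Pax8, so faint nuclei must register.

We will report 100 × Foxl2-positive, Sox9-negative cells / gonadal somatic cells, both with and without the Pax8-positive cells in the numerator. This staining is unvalidated, the expansion is unconfirmed in explants, and no known marker cleanly separates these types. Both percentages will remain provisional pending single-cell RNA sequencing alongside matched XX and XY controls.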